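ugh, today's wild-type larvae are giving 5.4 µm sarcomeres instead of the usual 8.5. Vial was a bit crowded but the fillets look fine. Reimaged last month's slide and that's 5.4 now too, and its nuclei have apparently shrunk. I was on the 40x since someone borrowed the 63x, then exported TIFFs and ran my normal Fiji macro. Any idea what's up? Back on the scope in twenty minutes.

It's almost certainly the pixel calibration, with your macro applying the 63x scale to 40x images. The numbers match, since 8.5 × 40/63 = 5.4. Last month's slide and its nuclei shrinking too rules out the crowded vial, so your larvae are fine.

Here's what I'd do in your twenty minutes:

1. Open one of today's original microscope files through Bio-Formats and read the pixel width in Properties, under the Image menu. Compare it with the exported TIFF, both before and after running the macro. TIFF export can drop the calibration.
2. Search the macro for "Set Scale", "setVoxelSize", "Properties" or a hard-coded microns-per-pixel value. Save a copy with the 40x value, which should be 1.575 times the 63x pixel size if zoom, binning and frame settings were unchanged.
3. If the macro has no fixed scale, open Set Scale under Analyze and see whether Global is ticked. Untick it and reopen the images, as it can impose an old calibration on everything.
4. Rerun today's image of last month's slide. It should return to about 8.5 µm, with normal nuclei.

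If the original file also shows the 63x pixel size, the acquisition software probably didn't register the objective swap. Select the 40x in the software when you're back on, and photograph a stage micrometer with today's settings to get the true scale. A haemocytometer grid will do if there's no micrometer handy.

You shouldn't need to redissect or reimage anything, and the 40x is plenty for sarcomeres this size. For a quick look, multiply today's lengths by 1.575 and areas by 2.48. For the final numbers, rerun with the correct scale, and check any smoothing, minimum peak spacing or size cutoffs defined in pixels, because each sarcomere now spans fewer of them.

Carry on imaging as planned, keep the native files, and put the objective in the filenames. Later, have the macro read the scale from each original file and print it beside the results.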